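An embryologist would naturally assume that staining for TEX14, the standard marker of bridges between germ cells, reveals every bridge. In fetal mouse ovaries, however, bridges acquire TEX14 gradually, so many young ones go uncounted unless an earlier marker, RacGAP, is used. A probe chosen for the familiar form of something can overlook the rest.

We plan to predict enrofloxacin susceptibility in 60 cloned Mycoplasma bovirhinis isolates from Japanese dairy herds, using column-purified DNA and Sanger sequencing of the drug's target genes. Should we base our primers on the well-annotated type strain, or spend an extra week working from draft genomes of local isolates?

A single reference defines what the primers will recognise, and anything sufficiently different goes unread. Type-strain primers are our TEX14, and the unstained bridge is parC′, a divergent homolog in most Japanese isolates surveyed. It often holds the only Ser80 change while ordinary parC reads as wild type, so low susceptibility is undercalled. Work from the local genomes. One broader marker serves for counting bridges, but here each gene needs its own read.

1. Search the genomes with ParC using tblastn and genetic code 4, keeping divergent hits other than GyrA.
2. Design separate gyrA, parC and parC′ pairs giving 450–550 bp across the resistance-determining regions.
3. Run all three on every isolate.
4. Predict low susceptibility from a GyrA Ser83 substitution plus a Ser80 substitution in either homolog.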